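A score fed by two quantities can separate groups that differ only in the one nobody meant to measure.

Total LysoTracker Deep Red fluorescence in tumour spheroids might be read as a stress score. Yet the dye labels the living outer layers, so large, untreated spheroids outshine drugged ones simply by having more viable tissue.

Children's recall of answers to sums is used to measure forgetting. However, short sums yield more memorable answers, possibly because fewer intermediate totals compete. If these answers get the longer delays, waiting can seem to improve memory.

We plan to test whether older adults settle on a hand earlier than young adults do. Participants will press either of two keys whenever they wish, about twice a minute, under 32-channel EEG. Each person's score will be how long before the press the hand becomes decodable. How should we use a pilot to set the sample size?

The groups will be compared on a derived score, so anything else that raises it can pass for an age effect.

| Score | Intended property | Extra contributor |
|---|---|---|
| Total fluorescence | Stress | Viable tissue |
| Recall | Effect of delay | Sum length |
| Decoding lead | Early commitment | Signal persistence |

Models show that a slowly changing signal, aligned to a self-timed press, can give a long rise in accuracy without forecasting anything. The lead then reflects its relaxation time, so the group with slower EEG would seem to decide sooner. More participants would only make that error more convincing.

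Unlike spheroid size, persistence enters through the way the data are selected, so change the sampling. Cut past-only windows at regular times throughout the pilot's waits, label each with the next choice, and base the sample size on the variability of held-out prediction. Estimate each group's relaxation time too. Test any press-aligned curve against simulations with that group's dynamics and randomly gated presses, a null that shuffled labels cannot supply.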